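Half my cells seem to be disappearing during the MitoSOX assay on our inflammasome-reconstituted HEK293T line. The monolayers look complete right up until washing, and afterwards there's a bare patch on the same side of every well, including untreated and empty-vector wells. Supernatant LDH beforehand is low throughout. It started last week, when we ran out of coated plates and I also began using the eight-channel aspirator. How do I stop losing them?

You are most likely stripping the cells off during washing, and the uncoated plates have made that easier. A patch in the same position in every well points to the aspirator tips or the incoming buffer, and low LDH with affected controls argues against pyroptosis.

I would fix both changes together:

- Coat your own plates. Cover the wells with poly-D-lysine at 50 to 100 µg/mL for an hour, rinse three times with sterile water and let them dry before seeding.
- Put the aspirator aside. Remove liquid slowly with a multichannel pipette, keeping the tips off the bottom and leaving about 30 µL in each well of a 96-well plate.
- Wash gently. Run warm HBSS containing calcium and magnesium down the wall, once or twice at most.
- Assay at 70 to 80% confluence, because complete HEK293T monolayers tend to peel off in sheets.

To find the damaging step, wash half a spare plate with the aspirator and half by hand, dispensing on the opposite side from where you remove liquid. The position of any patch tells you which action is responsible.

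If you need data before you can coat plates, lift and stain the cells in suspension and read them by flow cytometry. Repeat last week's runs, since the bare patches will have skewed the readings.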